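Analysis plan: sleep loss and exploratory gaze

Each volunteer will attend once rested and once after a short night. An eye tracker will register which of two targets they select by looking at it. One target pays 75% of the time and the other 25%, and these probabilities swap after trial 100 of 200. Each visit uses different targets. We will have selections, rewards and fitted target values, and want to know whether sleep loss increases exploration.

Counting looks at the lower-valued target cannot settle this. After the swap, that target is usually the well-practised one, so stronger gaze habits raise the count even if exploration is unchanged. Discarding early trials will not help, because habit can outlast value relearning by dozens of trials.

Our primary measure will therefore be the lower-value choice rate on the pre-swap plateau, where habit and value agree. After the swap, we will score the former favourite and the alternative separately, each over the trials on which it had the lower pre-choice value, and give both denominators. An increase confined to the former favourite will suggest habit or slow relearning.

We will also fit whole visits with P(old) = logistic(βΔQ + κΔH), taking value and trace differences as old minus new. Each target's trace starts at zero and follows H ← H + η(c − H), with c = 1 if selected and 0 otherwise, and η estimated. Hierarchical models letting sleep alter consistency β, habit κ or learning rates will be cross-validated.

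This correction is unvalidated, so we will simulate habit-only and randomness-only effects on our schedule. If they are indistinguishable, we will report a "lower-value choice rate" with both interpretations.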